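Dear student,

Have you ever argued yourself out of an experiment that would have worked? A biochemist might, knowing that glutaraldehyde fixes protein well and duplex DNA poorly. Surely detergent would separate the two? Yet lightly fixed p53 protein carries short DNA through a cold detergent gel, revealing which assemblies bind it. How the DNA stays is unknown.

A milk microbiologist might too. Destroying host DNA makes scarce bacteria easier to sequence, but seems hopeless after ethanol preservation, which should leave their DNA vulnerable as well. For unexplained reasons, enough can come through. Both researchers would be mistaking a forecast of loss for an observation, which brings me to your proposal.

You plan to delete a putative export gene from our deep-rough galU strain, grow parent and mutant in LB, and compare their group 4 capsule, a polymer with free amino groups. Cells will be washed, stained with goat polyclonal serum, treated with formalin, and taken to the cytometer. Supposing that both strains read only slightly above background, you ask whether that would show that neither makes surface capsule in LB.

You have postponed the harsh step until detection is over, as if the target could not bear it. But the little that a probe recognises often endures. Your epitopes are the counterpart of the DNA in both stories, and early fixation is the option dismissed. What those stories cannot tell you is that this capsule can stain poorly and unpredictably on live cells. You could declare it absent and miss a real export defect.

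So draw no such conclusion, and fix first. Polyclonal serum still binds strongly afterwards, and the very amino groups you would want to spare probably let formaldehyde hold the capsule on. Formalin after staining comes too late. Spin once, gently, skip the washes, and rock the cells overnight at room temperature in PBS with 0.5% formalin, free of Tris, glycine and BSA. Then wash and stain, with live portions and a known polymer-negative strain for comparison.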